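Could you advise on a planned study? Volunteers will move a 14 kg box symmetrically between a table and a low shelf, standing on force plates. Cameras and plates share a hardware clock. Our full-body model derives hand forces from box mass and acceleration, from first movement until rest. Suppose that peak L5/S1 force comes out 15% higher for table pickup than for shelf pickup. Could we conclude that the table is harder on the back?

Most people would ask about synchronisation, but your shared clock takes care of that. I would ask about the input that you prescribe without measuring it. When a calculation can't revise an assumption, any error in it lands in the answer, and it may land unequally in two conditions.

Biochemists meet this when they count a protein's radicals by colour. A binding partner can weaken that colour, possibly by shielding the pigment, so a fit using the lone protein's spectrum undercounts radicals and misjudges the partner's effect.

Your fixed assumption is that the hands bear everything once the box moves, although weight actually leaves the surface gradually. Table-height peaks can come out up to about 25% high, while low-shelf pickup peaks may be nearly right. That could create your entire difference.

So you couldn't conclude it yet. Modelled hand forces are doubtful in the first and last quarters of handling, where they tend to enlarge peaks and pull them towards pickup or placement. Findings differ between labs, so test your own setup. At each height, check that the maximum vertical pelvis residual, the model's artificial balancing force, is under 5% of the peak net external force. Whole-phase averages can conceal a failure. Then repeat both pickups with six-axis load cells in the handles, and see whether the difference survives.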